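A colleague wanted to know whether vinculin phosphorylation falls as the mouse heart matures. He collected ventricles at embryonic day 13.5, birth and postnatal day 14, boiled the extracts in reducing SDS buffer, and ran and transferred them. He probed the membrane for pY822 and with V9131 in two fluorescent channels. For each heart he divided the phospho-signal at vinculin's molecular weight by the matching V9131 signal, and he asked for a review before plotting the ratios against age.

His normalization is appropriate. V9131 becomes a misleading reference in fixed sections of developing heart, where it labels adhesions but misses the cytoplasmic pY822 puncta, possibly because the protein's conformation hides its epitope. These samples were boiled in reducing SDS buffer. The vinculin has been unfolded and separated from its partners, so that concern does not apply, and the total band is the usual denominator.

He should finish with the ordinary blot checks. Both channels need to be unsaturated and within their linear range, and the extracts should have been prepared with phosphatase inhibitors. After subtracting local background from each band, he can keep dividing pY822 by V9131 lane by lane and plot each independent sample by age. A shared reference lysate will let him compare membranes if he runs more than one.

The ratio is expected to decline as the heart matures. It measures relative phosphorylation and does not give an absolute percentage, because the antibodies bind with different efficiencies. He can go ahead with the plot.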